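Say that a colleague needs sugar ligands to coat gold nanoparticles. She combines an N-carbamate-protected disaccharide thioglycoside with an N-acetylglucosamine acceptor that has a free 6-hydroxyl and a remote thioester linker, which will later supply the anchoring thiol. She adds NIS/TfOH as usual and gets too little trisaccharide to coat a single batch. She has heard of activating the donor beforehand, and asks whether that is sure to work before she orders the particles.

Yes, it works for this coupling when the promoter is p-toluenesulfenyl chloride (p-TolSCl) with AgOTf, and she can plan on a yield of about 70%. Her poor result is what to expect when promoter is added to these two partners together. Changing reagents alone will not rescue it, since p-TolSCl/AgOTf also gives little product from the mixture. She needs to change the order of addition as well.

She should dry 0.2 mmol of donor over activated 4 Å sieves in 2 mL of dichloromethane for 30 minutes, then cool it to −78 °C. Next comes 0.6 mmol of AgOTf in 1:1 ether/dichloromethane, followed five minutes later by 0.2 mmol of p-TolSCl. The essential step is to hold back the acceptor until TLC shows no donor, usually within ten minutes. She then adds 0.18 mmol of acceptor slowly, warms to −20 °C over an hour, and quenches with diisopropylethylamine once it is consumed.

She can order the particles and budget for roughly 0.13 mmol of protected ligand per run.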